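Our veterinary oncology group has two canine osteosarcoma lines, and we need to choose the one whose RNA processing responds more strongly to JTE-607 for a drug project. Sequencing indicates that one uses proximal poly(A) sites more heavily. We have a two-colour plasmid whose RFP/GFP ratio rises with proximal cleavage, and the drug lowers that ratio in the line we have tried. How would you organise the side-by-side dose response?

Most people would transfect both lines and dose them straight away, but transient reporters can draw the two curves together even when the cells really differ. The drug still lowers the ratio, so nothing warns you. Genomic integration can separate the curves, whereas matching expression levels cannot be assumed to.

Spend the first few weeks making piggyBac pools. You need your cassette under doxycycline control, rtTA, a selection marker and co-transfected transposase. Prepare three independent pools for each line, plus three carrying a control with no proximal site. Select for approximately two weeks, and confirm plasmid loss by inducing an unselected, transposase-free culture, which should show no fluorescence.

Next, induce all pools together with vehicle or JTE-607 spanning 0.1 to 10 µM. At about 48 hours, record median log2(RFP/GFP) in RFP-positive cells, subtract each line's control and plot against log dose. The steeper decline marks the stronger responder.

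The supporting data are few, so verify your choice by measuring endogenous isoforms, especially intronic ones, in treated and untreated cells.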